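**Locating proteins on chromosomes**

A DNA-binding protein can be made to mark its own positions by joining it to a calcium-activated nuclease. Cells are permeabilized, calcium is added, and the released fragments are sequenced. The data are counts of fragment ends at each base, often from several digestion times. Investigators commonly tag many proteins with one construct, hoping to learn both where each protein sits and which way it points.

Although a shorter tether seems to promise finer resolution, it must first deliver the nuclease to DNA. Trimming it to eight residues may leave the pattern unchanged or abolish cleavage, probably where the terminus is held too far away. Give a shared construct about 33 hydrophilic residues, mostly supplied by 3×FLAG. Few proteins support this figure, so confirm cleavage at established sites. To obtain directional cuts, tag the end nearest the DNA. Assign sites and orientation after about 30 seconds of digestion. Peaks that emerge later without good motifs may be nonspecific and need another assay.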